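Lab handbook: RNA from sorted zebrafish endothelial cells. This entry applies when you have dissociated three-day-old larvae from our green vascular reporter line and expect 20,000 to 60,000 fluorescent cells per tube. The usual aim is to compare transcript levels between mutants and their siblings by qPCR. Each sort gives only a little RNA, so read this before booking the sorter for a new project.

1. Use RNeasy Plus Micro. At low input, its gDNA Eliminator column alone removes nearly all genomic DNA, which would otherwise inflate expression estimates. RNAqueous Micro's bundled DNase leaves more, and some can survive redigestion.

2. Sort into lysis buffer to protect the RNA. To limit dilution, collect no more cells than buffer volume divided by measured volume per cell.

3. Pilot about five extractions with the column and five without, treating half of each eluate with Heat&Run DNase. The kit ranking rests on limited whole-embryo evidence, and larger inputs may saturate the column.

4. Run qPCR on 2 ng of RNA without reverse transcription, including no-template controls. Target a reference gene with primers that amplify genomic DNA, and a multicopy repeat, because it reveals residue the gene misses. Per assay, the fraction remaining is about 2^(Cq untreated − Cq treated).

5. If the gene amplifies, adopt the extra digest and retest. A weak repeat signal alone means traces, so digestion is optional.

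6. Look for an integrity score of at least 8. Because this mainly reflects ribosomal RNA, also check that Cq(5′) − Cq(3′) for one transcript in oligo-dT-primed cDNA is around one cycle or less.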